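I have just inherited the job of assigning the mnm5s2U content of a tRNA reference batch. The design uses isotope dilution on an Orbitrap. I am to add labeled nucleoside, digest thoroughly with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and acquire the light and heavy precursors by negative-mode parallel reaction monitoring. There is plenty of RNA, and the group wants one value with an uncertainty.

What does my label actually follow? It tracks free nucleoside, but never undergoes cleavage from RNA. These enzymes can release some native mnm5s2U as an unidentified +154 Da product, outside both isolation windows. My ratio could be precise and still low, even with the dinucleotide nearly gone.

So I need full scans first. I'll search from injection to wash for 456.1 ±0.2 (458.1 if protonated), alongside free nucleoside at 302.081 and dinucleotide at 608.106. I'll narrow the window on any hit, inspect isotopes and modified-base fragments, and make sure the enzyme blank lacks it.

The content is then three areas, each divided by its own response factor, added together. My label calibrates only one, and a semiquantitative sum won't do for a reference batch.

I can't borrow a correction from one lab's qualitative evidence. I'll vary dose and time to see whether my total moves, and try a quantified modified oligonucleotide. If the extras are negligible, the design stands. If they matter and defy calibration, I'll validate another digestion or assign only a lower limit.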